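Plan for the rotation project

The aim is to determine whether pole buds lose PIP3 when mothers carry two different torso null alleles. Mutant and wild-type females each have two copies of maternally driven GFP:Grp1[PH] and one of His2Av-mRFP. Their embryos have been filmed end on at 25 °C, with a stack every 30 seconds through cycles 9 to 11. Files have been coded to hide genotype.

Two driven copies imply abundant sensor, which can stay concentrated at the poles and broaden despite Torso loss, conceivably by binding other lipids. Regional brightness will therefore not be scored. For every segmented bud, we will compute raw mean membrane over mean cytoplasm, then average per embryo and frame. Traces will span the 300 seconds ending at cycle 10 metaphase. Our sole Mann–Whitney comparison will use metaphase, as sampling 150 seconds sooner could miss the drop. Since little evidence underlies that choice, we will recheck it with one sensor copy.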